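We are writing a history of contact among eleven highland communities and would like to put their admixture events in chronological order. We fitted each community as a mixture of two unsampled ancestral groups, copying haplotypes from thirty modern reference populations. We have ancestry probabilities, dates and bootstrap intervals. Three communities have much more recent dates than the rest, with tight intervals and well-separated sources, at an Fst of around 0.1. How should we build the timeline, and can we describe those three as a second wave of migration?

Most people would sort the dates and trust those with narrow intervals and divergent sources. However, the dates depend on telling the ancestries apart, which the model does through your references. If these are about equally related to both sources, even a large Fst gives little resolution. Such fits may yield dates that are too young, and bootstrapping will not reveal that bias. Check the fits before proposing a second wave.

1. Give every segment its most probable ancestry to assemble partial genomes for sources a and b. Put aside any fit that leaves the minor source nearly empty.

2. Calculate Fst, written F, between the sources and from each source to every reference p. Use Weir–Cockerham with the sample counts at each site, and total the numerators and denominators separately before dividing.

3. Calculate the key diagnostic, averaging over your thirty references:

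   Rst = mean of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

   A reference equally distant from both sources adds zero.

4. Obtain expected accuracy from haploid probabilities X at G positions:

   E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G].

   For diploids, set X = X₁ + X₂ and add 2ΣX₁X₂ to the denominator.

5. Interpret the three quantities jointly. Poor accuracy with low Rst, particularly at substantial source Fst, implicates the references. Poor accuracy with high Rst suggests an old event or a very small contribution.

6. Order the communities by Rst, since no threshold is established. For the lowest, check whether both sources have the same nearest reference, and re-estimate the dates by an independent method.

7. Simulate similar events with the true sources excluded from the references, to see how far accuracy is overstated and whether the known dates are recovered.

Rst is only a rough warning, and evidence for the dating bias is thin, so those last checks matter. If the three recent dates survive them, a second wave is a reasonable interpretation. Otherwise, mark them as unresolved on the timeline.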